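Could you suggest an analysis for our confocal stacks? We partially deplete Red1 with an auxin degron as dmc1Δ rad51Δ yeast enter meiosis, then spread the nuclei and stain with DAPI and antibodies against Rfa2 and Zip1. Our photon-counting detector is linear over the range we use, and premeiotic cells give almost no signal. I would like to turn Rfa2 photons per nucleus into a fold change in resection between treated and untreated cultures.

First separate the photons on chromatin from those in large, DAPI-poor RPA clumps. Lowering Red1 should make these clumps commoner, and even a perfect detector counts them. They arise without resection, and premeiotic controls may miss them.

Image a rad50S degron strain, which leaves breaks unresected, with and without auxin. Set size and DAPI thresholds there and apply them blind. Keep all Zip1-positive nuclei, tally clumps, and measure foci and tracks outside them. This correction is unproven, so check that rad50S approaches baseline. Take your resection comparison from a hotspot Southern, assaying break levels separately.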